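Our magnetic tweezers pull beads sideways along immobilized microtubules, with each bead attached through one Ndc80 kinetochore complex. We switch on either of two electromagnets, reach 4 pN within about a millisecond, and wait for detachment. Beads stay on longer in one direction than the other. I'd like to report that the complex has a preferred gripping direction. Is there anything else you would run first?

Run slow ramps first. Your magnets load at roughly 4,000 pN/s, and sudden loading can produce asymmetry that gentle loading does not. That evidence comes from one optically trapped dynein fragment, so test your own preparation.

Raise the force from zero at 5–6 pN/s in each direction. Calculate k(F) = r(F)p(F)/S(F) from the measured loading rate r, rupture-force density p and surviving fraction S. Compare k at 4 pN with each direction's inverse mean lifetime. Agreement supports your claim. Otherwise, report protocol dependence and vary the magnets' rise time.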